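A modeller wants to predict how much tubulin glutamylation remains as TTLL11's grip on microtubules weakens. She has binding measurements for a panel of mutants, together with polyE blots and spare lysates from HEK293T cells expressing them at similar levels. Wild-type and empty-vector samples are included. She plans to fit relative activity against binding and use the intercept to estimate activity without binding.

Locate α- and β-tubulin with their own antibodies, and exclude the polyE band between them before fitting. This unidentified TTLL11 substrate stays modified when binding fails and survives empty-vector subtraction. If wild type produces tubulin signal T and a constant middle signal M, true activity r reads as (rT + M)/(T + M). That equals f + (1 − f)r, where f = M/(T + M), so zero activity gives a false intercept of f. Instead, fit β polyE per total tubulin, background-subtracted and scaled to wild type. Evidence for constant M is only qualitative, so check it across lanes.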